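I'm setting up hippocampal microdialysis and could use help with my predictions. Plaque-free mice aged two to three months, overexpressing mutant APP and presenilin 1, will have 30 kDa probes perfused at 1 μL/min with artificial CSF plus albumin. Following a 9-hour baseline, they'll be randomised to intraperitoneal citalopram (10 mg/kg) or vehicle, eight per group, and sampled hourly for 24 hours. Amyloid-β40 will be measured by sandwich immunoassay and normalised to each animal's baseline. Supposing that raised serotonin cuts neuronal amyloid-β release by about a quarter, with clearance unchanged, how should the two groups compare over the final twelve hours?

Starting at the source, I would ask whether overexpressed mutant APP is processed so abnormally that the response is peculiar to the model. The transgenes change the amount of amyloid-β and the balance of its forms, but it still arises through the usual secretases, and both groups share the genotype. That limits extrapolation to people without altering a prediction that already assumes a quarter less release.

Once released, the peptide can be cleared, bound or deposited. Plaques could buffer a fall by releasing stored peptide, but your mice have none. With roughly first-order clearance and an interstitial half-life of about one to two hours, the concentration should settle at 75% of its former level within several hours. The probe then recovers only a fraction, and some sticks to the tubing despite the albumin. Those losses should be approximately proportional and cancel against each animal's baseline, while the vehicle group captures shared drift. Tubing delay is negligible over your window.

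Citalopram is cleared within hours in mice, so the effect could fade late in the run. However, 10 mg/kg is a substantial dose, and downstream changes in APP processing can outlast the drug. Your hourly samples will show whether the assumed reduction persists.

On your supposition, expect the citalopram group to plateau near 75% of baseline over the final twelve hours and the vehicle group to stay near 100%. That is a treated-to-vehicle ratio of about 0.75, which should hold even if both groups drift somewhat.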